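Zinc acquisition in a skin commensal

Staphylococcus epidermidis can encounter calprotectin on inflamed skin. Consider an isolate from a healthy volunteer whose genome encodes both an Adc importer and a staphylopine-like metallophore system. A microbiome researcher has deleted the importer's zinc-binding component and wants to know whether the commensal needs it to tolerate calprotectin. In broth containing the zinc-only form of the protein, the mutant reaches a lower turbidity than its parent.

This result shows that the importer matters when zinc is withheld and other metals remain available. Natural calprotectin also withholds manganese and ferrous iron, and doing so seems to help a broad-spectrum metallophore deliver zinc. The mutant might therefore keep pace with its parent against the intact protein, despite its greater zinc capacity. This reasoning rests on limited evidence from S. aureus and must be checked in the commensal.

The deciding experiment is a titration with wild-type calprotectin, extending from no effect to strong suppression of the parent. Keep the medium's metals fixed and its manganese low. For each strain, let R be blank-corrected turbidity with protein divided by that without. The importer's contribution at each dose is 1 − R(mutant)/R(parent).

Should the defect vanish, test mutants lacking the metallophore system and both systems. Poorer growth of the double mutant than of either single mutant means the routes overlap. The original result should be reported separately, as a measurement made in a different metal environment.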